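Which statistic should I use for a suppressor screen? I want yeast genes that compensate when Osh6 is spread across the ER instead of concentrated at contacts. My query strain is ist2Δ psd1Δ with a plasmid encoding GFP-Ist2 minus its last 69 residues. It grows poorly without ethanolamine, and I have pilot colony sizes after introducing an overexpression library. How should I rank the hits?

**Best answer:** Validate the query strain before ranking, because you may be selecting suppressors of lost Ist2 function. That deletion leaves a long disordered tail unanchored, and the protein tends to mislocalize and apparently aggregate. Another plasma membrane anchor rescues it, but also restores tethering.

Instead, try grafting residues 704–761, with a spacer, onto a well-behaved ER protein. This is untested, so pilot several versions. Require a nuclear ring, no stray puncta, and Osh6 recruitment that a binding-site mutation abolishes. Experience varies between labs, so image your current strain beside full-length Ist2 too.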